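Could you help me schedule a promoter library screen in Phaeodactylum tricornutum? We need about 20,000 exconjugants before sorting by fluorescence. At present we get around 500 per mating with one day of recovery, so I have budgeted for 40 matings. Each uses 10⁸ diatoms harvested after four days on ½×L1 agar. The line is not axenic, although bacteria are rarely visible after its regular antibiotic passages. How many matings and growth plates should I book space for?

Change the growth agar before booking, because scaling up your present yield builds in avoidable work. Raise the recipients for four days on ½×L1 plus 5% LB. Expect about twice the exconjugants per 10⁸ cells, which means roughly 20 matings. Each lawn should also supply twice the diatoms, so you would need about a quarter of the growth plates. Your light bacterial background permits this, provided the lawns show no overgrowth at harvest. These factors may vary between strains, so pilot both agars with equal cell numbers and book from those counts.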